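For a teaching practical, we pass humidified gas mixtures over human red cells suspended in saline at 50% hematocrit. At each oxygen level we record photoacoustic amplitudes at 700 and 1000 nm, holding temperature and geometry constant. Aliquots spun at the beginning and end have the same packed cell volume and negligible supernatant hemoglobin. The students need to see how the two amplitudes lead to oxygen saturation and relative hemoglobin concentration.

A short light pulse produces pressure p = Γ·μa·F, where Γ is the thermoelastic conversion factor, μa is the absorption coefficient and F is local fluence. Absorption is the sum of deoxyhemoglobin and oxyhemoglobin contributions. Normalizing by incident fluence and gain therefore gives, approximately,

P1 = d1·a + o1·b

P2 = d2·a + o2·b,

where d and o are the respective extinction coefficients, and a and b are proportional to the two concentrations.

That proportionality shifts when cells in concentrated blood rupture: apparent hemoglobin falls roughly with the fraction lysed, despite an unchanged true total. Here, stable packed volume and negligible free hemoglobin show that the cells stayed intact, so we solve as usual.

Defining D = d1·o2 − d2·o1, elimination yields

a = (P1·o2 − P2·o1)/D

b = (d1·P2 − d2·P1)/D.

Saturation is b/(a + b), because the common scale factor cancels. Relative hemoglobin is a + b divided by its initial value. As always, incident fluence only approximates the light inside blood, so check absolute saturation against an oximeter.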